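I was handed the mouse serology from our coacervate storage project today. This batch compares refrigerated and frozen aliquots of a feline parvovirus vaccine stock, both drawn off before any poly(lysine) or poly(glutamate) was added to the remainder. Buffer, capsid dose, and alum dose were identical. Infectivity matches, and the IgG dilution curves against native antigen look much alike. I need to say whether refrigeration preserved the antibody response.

IgG titers reflect everything injected alongside the antigen. With virus recovered from these coacervates and given with alum, I would expect lower titers despite full infectivity, possibly because leftover polypeptides mask epitopes or occupy alum. But my aliquots were taken before polymer addition and share a buffer, so nothing was carried over. I can read the curves at face value. I will calculate the geometric mean titer ratio, refrigerated over frozen, and call the response preserved if its lower confidence limit clears our prespecified margin.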